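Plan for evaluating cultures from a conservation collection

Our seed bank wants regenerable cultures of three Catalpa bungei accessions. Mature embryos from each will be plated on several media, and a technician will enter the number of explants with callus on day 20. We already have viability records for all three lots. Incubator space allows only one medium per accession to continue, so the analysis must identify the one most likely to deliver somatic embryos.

A quick ranking by total callus would count doomed tissue as success. Standard 2,4-D medium with little cytokinin tends to give these embryos brown callus that becomes necrotic. Demanding embryogenic tissue on day 20 would also mislead, because it arises later from green, compact callus.

We will therefore record green, yellow and brown callus separately. Each accession will receive MS with 0.2 mg/L naphthaleneacetic acid (NAA) and 1.0, 1.5 or 2.0 mg/L benzyladenine (BA), in three replicates of about 27 explants, kept dark at 25°C. The highest green fraction wins, with lower browning settling close results.

Green callus will proceed, under 16-hour days, to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. The resulting yellow-green tissue must then return to MS salts, with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, for embryogenic scoring 20 days later.

We will report yield as the product of the three stage rates. Little is known about differences between genotypes, so each accession must produce embryos before its medium is approved.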